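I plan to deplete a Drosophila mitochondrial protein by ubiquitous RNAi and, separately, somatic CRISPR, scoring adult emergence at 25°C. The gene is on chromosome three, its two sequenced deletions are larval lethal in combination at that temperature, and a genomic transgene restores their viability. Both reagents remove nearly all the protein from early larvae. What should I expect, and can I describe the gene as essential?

Expect few or no adults from either cross, and yes, you can.

Two methods converging on something as unspecific as death can give false reassurance, if both are vulnerable and nothing independent backs them. A dye-unmixing network can similarly pass tests built on its own training assumptions and still misread real mixtures. In flies, RNAi and somatic CRISPR can agree on sickness that nulls lack, probably through separate artifacts.

That danger requires the gene's necessity to rest on those reagents. Yours rests on deletions and rescue, which involve neither a hairpin nor ongoing cutting. Run the crosses as planned, count adults against their control siblings, and report the outcome as consistent with the established null phenotype. Any survivors may simply have retained enough protein.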